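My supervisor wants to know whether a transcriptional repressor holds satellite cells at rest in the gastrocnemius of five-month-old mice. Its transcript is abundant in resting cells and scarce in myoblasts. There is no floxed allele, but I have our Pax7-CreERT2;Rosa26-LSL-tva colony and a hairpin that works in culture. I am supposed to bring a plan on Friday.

I nearly ruled out RCAS because these cells seldom divide. However, avian retroviruses need mitosis less strictly than murine leukemia virus does, which may be why repeated systemic dosing can give usable labeling. Injuring first would wake the cells before my hairpin could.

I will use concentrated RCASBP(A) with CMV-mCherry and the U6-driven hairpin, alongside a scrambled stock. Tail-vein injections fall on days three, four and five after tamoxifen, and nobody touches the calf. After checking some mice for unlabeled fibers at 72 hours, I will harvest the rest on day twenty-six and fix at once.

Among red single cells, controls should exceed 95% for Pax7 and stay below 5% for MyoD. If the repressor matters, MyoD should climb, as should red fibers divided by red single cells. Total Pax7 counts could stay flat either way.

This has not worked equally well in every lab, so Friday's proposal starts with a pilot. The labeled fraction of Pax7+ cells will set dose and section number. Mice without TVA will show background, and EdU during dosing will show whether I am selecting dividing cells.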